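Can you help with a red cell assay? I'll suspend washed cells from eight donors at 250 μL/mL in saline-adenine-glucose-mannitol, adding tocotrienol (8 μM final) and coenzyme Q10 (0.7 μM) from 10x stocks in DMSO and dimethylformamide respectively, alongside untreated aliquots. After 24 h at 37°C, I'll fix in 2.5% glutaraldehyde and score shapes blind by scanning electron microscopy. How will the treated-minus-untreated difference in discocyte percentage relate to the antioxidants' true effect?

I start with what actually goes into the tube. Each 10x stock supplies a tenth of the final volume, so treated cells receive 10% DMSO and 10% dimethylformamide, roughly 1.4 M and 1.3 M. That is about 300,000 solvent molecules per antioxidant molecule, and the untreated cells receive none.

Could the membrane tolerate that? At 25% cells, I estimate roughly 2 mM membrane lipid, so the antioxidants amount to at most about 0.4 mol%. Meanwhile, a fifth of the suspension is organic solvent for a whole day at 37°C. That is far above the usual vehicle range and enough to disturb lipid packing, proteins and cation permeability. Both solvents permeate, so initial shrinkage will pass, but transferring loaded cells to solvent-free fixative can draw water in before they are fixed, distorting them again.

I also wonder whether fuel runs out. The medium supplies roughly 30 mM glucose to the suspension, against consumption of around 10 mM per day, so that should hold. Some ageing will occur in both arms, but any protection against it is likely to be small beside the solvent injury.

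I therefore expect the difference to mainly report the solvents, most likely as fewer discocytes and some haemolysis in treated samples, masking any benefit or making the antioxidants look harmful. I would use 1000x stocks, 8 mM tocotrienol and 0.7 mM coenzyme Q10, giving 0.1% of each solvent, and compare against the same solvent mixture for each donor. I would also measure supernatant haemoglobin, because lysed cells escape shape scoring.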